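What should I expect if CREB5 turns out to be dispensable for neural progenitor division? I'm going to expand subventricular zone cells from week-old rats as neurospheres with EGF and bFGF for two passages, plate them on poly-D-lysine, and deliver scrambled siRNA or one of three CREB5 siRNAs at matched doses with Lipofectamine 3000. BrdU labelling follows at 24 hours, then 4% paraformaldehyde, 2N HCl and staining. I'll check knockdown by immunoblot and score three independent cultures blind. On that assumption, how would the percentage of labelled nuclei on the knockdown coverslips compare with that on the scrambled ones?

The percentage of BrdU-positive nuclei should be about the same with all three CREB5 siRNAs as with the scrambled control, with ordinary scatter and no consistent shift across your three cultures.

BrdU marks cells that are in S phase during the pulse. If the progenitors don't need CREB5 to divide, lowering it won't change how many are copying their DNA. Lipofection and the move onto poly-D-lysine may reduce labelling somewhat, but the scrambled cells get the same handling and siRNA dose, so the comparison holds. Fixation and acid denaturation are likewise shared.

An individual siRNA could slow division through an unintended target, but three different sequences are unlikely to share that effect, so one outlier wouldn't overturn agreement between the other two and the control.

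Your immunoblot gives the flat result its meaning. If CREB5 protein is clearly reduced at the time of the pulse and labelling is unchanged, you can conclude that these cells keep entering S phase normally at that level of depletion over that period.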